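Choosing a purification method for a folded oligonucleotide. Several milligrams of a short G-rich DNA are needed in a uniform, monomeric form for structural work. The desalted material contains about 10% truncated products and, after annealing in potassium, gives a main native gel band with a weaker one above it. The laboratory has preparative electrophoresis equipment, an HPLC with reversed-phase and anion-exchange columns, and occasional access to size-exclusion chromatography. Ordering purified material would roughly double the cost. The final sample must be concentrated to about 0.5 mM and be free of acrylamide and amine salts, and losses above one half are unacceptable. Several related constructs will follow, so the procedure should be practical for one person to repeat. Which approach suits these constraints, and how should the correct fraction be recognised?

I would use denaturing anion-exchange HPLC, then desalt and fold the DNA while it is dilute. This removes truncations without introducing acrylamide or amines, is easy to repeat, and commonly recovers 60 to 80%. The upper band is probably a multimer of full-length DNA, or possibly a second monomeric fold, so it must be dealt with at the folding step.

1. Check that the column tolerates pH 12, then run 10 mM NaOH with a gradient of roughly 0.1 to 1.5 M NaCl. Otherwise, use a neutral LiCl gradient at about 60°C, within the column's rating. Exclude potassium.
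2. Inject a small trial, flatten the gradient around the product, and purify in portions. Full-length DNA is normally the major peak just after the truncations.
3. Collect narrow fractions and neutralise promptly. Pool by analytical HPLC or denaturing gel, and confirm the mass.
4. Desalt, dilute to 20 to 50 µM in 20 mM potassium phosphate at pH 7, heat at 95°C for five minutes, and cool. Compare snap and slow cooling on aliquots first, adding KCl only as needed for stability.
5. Concentrate in a 2 to 3 kDa centrifugal filter, prerinsed to remove glycerol. Keep the filtrate until you have checked its absorbance, since short DNA can pass through. Avoid reheating the concentrate.

Recognise the monomer by a single native band, an appropriate size-exclusion volume against folded standards, and a melting temperature independent of concentration, without hysteresis. Band position alone is unreliable, because loop topology can slow a two-quartet monomer enough to run alongside multimers. One set of imino NMR peaks is the best evidence of a uniform fold. Recheck by NMR after several days at 0.5 mM, because multimers can return yet be missed on a dilute gel. If there are two sets, dilute an aliquot tenfold and let it equilibrate: multimer peaks lose relative intensity, whereas two monomeric folds keep their ratio.

If a multimer persists, use size exclusion in potassium buffer and collect the later, monomer peak. If it reforms, or the upper band is a second monomeric fold, lower the salt or change the flanking bases. Reversed phase suits DNA ordered trityl-on, but needs thorough removal of triethylammonium, while preparative gels risk both your yield and acrylamide limits.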